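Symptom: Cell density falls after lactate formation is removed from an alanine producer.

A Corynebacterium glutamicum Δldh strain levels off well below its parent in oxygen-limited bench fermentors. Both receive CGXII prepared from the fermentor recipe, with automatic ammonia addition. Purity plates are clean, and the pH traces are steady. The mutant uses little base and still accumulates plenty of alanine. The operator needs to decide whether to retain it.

The usual response is to diagnose inadequate NAD+ regeneration and retire the strain, but this leaves the medium untested. Fermentor recipes commonly drop urea, and restoring it can lift Δldh growth from around half the parent's to nearly equal.

1. Calculate alanine titre per dry biomass at matching times. Retain a strain with a high ratio and a useful absolute titre. One that makes almost nothing may not merit rescue.
2. Check the recipe. If urea is absent, culture both strains with and without 5 g/L, filter-sterilised, keeping the ammonium sulfate. This is the decisive test. Use replicates with the same volume, agitation and aeration, and connect acid in case the pH rises early.
3. Log ammonia delivery, residual ammonium and acids. Low acid output reduces nitrogen dosing, but test urea even when ammonium is ample, because its CO2 may also help.
4. If growth and glucose uptake recover, judge both strains in fed-batch with urea by titre, yield and volumetric productivity.

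The mechanism is unproven, and transfer to alanine is uncertain. Check several oxygen levels before fixing the process.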